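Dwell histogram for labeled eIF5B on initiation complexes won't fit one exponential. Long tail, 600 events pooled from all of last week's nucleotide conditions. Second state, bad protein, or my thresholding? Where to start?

Start by splitting the events by nucleotide condition. Pooling is the likeliest explanation, because eIF5B release depends on GTP hydrolysis, and mixing conditions with different lifetimes gives a long tail even if each is a single exponential.

Plot each survival curve on a log y axis. If they are straight with different slopes, you have your answer. If the tail persists within a condition, check these in order:

- Thresholding can merge quick rebinding events into one long dwell. Inspect twenty tail traces, then vary the threshold and gap allowance. If the tail moves, try hidden Markov idealization or less labeled factor.
- Sticky or damaged protein tends to give bright spots, multistep bleaching or long events on a surface without ribosomes. Spin or gel filter the stock, and split by day and prep to find a bad batch.
- A second state becomes credible if the tail survives those checks with GTP alone. Repeat with fresh nucleotide and an independent prep, and vary the 60S concentration, since eIF5B waiting for subunit joining can also give nonexponential dwells.

Fit unbinned dwells by maximum likelihood, accounting for your detection limit and events cut off by the movie ending, and compare one and two exponentials by BIC. Measure bleaching too, since it caps the slow lifetime. With only 100 to 200 events per condition, a small second component may need more data.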